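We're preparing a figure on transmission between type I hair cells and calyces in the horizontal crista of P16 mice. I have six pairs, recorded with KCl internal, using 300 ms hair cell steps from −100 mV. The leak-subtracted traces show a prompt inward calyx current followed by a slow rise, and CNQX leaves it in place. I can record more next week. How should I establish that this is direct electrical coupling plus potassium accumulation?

Start by establishing that a hair cell was still attached. After seal loss, depolarization can expel pipette K+ onto the calyx, counterfeiting both components, including their CNQX resistance. Work through every block, trusting the first three checks most.

1. Reopen the presynaptic records without leak subtraction, which conceals failure. Calculate holding voltage divided by holding current. Usable seals are above roughly 100 MΩ, whereas 10 MΩ is nearly an open tip.

2. Examine ±10 mV steps around −100 mV for membrane capacity transients. A failed electrode lacks them and rises as quickly as your filter permits. Slow growth during big steps can occur even then.

3. Graph presynaptic current against offset-corrected voltage. You want nonlinear activation, with tails in the traces. A line through the origin means failure. Go by shape, because a real 80 nS conductance approaches a failed electrode's 100 nS.

4. Inspect both edges of the calyx response. Symmetric jumps suggest artifact. Expect true responses to build progressively, drop suddenly, and finish with a multicomponent decay.

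5. Give the calyx a +10 mV step and fit its slow relaxation. Be suspicious if the evoked time constant matches within about 10%.

6. Set aside failed sweeps. They show at most that applied K+ affects one face or the other of the calyx. Claim nothing where the presynaptic trace is missing.

7. In intact pairs, measure end-of-step (ss) and immediate tail currents, correcting voltages for series resistance. Compute G = (Iss − Itail)/(Vss − Vtail), then Erev = Vss − Iss/G. Accumulation predicts that Erev depolarizes as outward current increases.

8. Next week, put 15 mM 4-aminopyridine and 30 mM TEA in the hair cell pipette for separate pairs. Evoked currents should almost disappear in both cells.

9. For fast coupling, look for calyx action currents mirrored in the hair cell without delay.

The cutoffs are approximate, drawn from illustrative recordings in which K+ ejection was inferred. Partial failures can be subtler, so follow the presynaptic checks throughout each recording.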